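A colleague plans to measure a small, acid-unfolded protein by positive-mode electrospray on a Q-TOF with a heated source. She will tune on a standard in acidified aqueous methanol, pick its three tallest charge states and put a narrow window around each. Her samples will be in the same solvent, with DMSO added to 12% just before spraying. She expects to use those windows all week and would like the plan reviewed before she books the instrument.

Choose the three charge states from a standard containing 12% DMSO, and acquire over a wide range until that is done. In horse myoglobin and cytochrome c sprayed this way, average charge falls once DMSO exceeds about 3%, ending one to three charges lower near 15%. If her protein follows suit, its strongest peaks will move to higher m/z, and her windows could be left watching the fading side of the envelope.

Results differ between labs, so she should check both the size and the direction of the shift. She can infuse the standard without DMSO, then with 12%, then flush and repeat the first sample, holding protein, acid and source settings constant. Each scan should extend past both ends of the original envelope, especially the high-m/z end. Average charge is Σ(zI)/ΣI, where I is the intensity at charge z.

The original windows can stay if the change is no greater than the difference between the two DMSO-free runs. Any larger change means centring them on the three adjacent states with the most summed signal in DMSO.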